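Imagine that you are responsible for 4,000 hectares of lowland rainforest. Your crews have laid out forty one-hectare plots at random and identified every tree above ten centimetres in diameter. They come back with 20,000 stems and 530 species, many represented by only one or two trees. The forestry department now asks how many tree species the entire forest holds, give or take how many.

Begin by testing whether the abundances follow a logseries. If they do, solve s = α ln(1 + n/α), with s species and n stems, and you get α near 100. Call the plot area a and the forest area A, and put ω = aα/n. Your estimate, S = α ln(1 + A/ω), is about 990.

Now, the textbook offers Fisher's variance, which flattens out at α ln 2 and gives a standard error of eight. Ask yourselves where that calculation learned that you skipped 99% of the forest. It never did.

So write down U = S − s for the unseen species, x = a/(a + ω) and X = A/(A + ω), and calculate:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The first piece is luck in what you missed, and the second is uncertainty in what you fitted. The standard error becomes 31, nearly four times larger. Tell the department 990 ± 60 at 95% confidence, provided the logseries holds forest-wide. Clumping or a different abundance distribution could put you much further out.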